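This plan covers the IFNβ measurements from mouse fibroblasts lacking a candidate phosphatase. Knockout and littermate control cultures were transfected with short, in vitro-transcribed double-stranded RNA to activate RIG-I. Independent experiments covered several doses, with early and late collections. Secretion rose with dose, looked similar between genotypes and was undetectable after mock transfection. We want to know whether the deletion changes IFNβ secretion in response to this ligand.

Matching interferon levels can conceal a contribution when the stimulus is wild-type Sendai virus, possibly because of its antagonist proteins. These cultures received only RNA, so that concern does not apply and the ordinary comparison is appropriate.

We will analyse log IFNβ concentrations by genotype, dose and time, with experiment as a blocking factor, and report knockout-to-control ratios with confidence intervals. If the intervals exclude a meaningful change, we will conclude that these fibroblasts do not need the phosphatase for normal IFNβ secretion in response to this ligand.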